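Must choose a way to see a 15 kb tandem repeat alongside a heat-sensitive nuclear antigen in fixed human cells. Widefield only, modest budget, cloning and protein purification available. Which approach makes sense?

I'd use dCas9 with a fluorescent guide on the fixed cells (CASFISH or CRISPR-FISH), followed by immunofluorescence. It needs no heat denaturation, and you can make the protein cheaply. First count the NGG-adjacent targets in your array. A few dozen or more gives you a reasonable chance on widefield, so pool several guides if the repeat unit is long.

Purify His-tagged dCas9 and buy crRNAs with ATTO 550-labelled tracrRNA. Compare cold methanol with 2% formaldehyde for 5 to 10 minutes plus Triton, since heavy crosslinking hinders binding. Apply 20 to 100 nM preassembled complex in buffer containing 5 mM MgCl2 for 30 to 60 minutes at 37 °C. Wash, postfix briefly and stain the antigen. Take z-stacks with a high-NA oil objective, and include no-guide and abundant satellite controls.

For extra brightness, clone six ALFA tags onto each end of dCas9 (fewer give less signal, and twelve per end raises background). Detect with anti-ALFA nanobody fused to rabbit Fc plus a secondary, using a non-rabbit primary for your antigen. This may not suffice for 15 kb, so check against the no-guide control.

There are three good alternatives:

- If targets are few or the spots are dim, immunostain first, postfix in 4% formaldehyde for 10 minutes, then do ordinary FISH. The crosslinked antibodies often survive heating even when the epitope wouldn't.
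- If that loses the antigen signal and your cells divide, RASER-FISH avoids heat by using BrdU/BrdC labelling, UV and exonuclease to expose single strands.
- If the cells transfect well, express dCas9-GFP at a low level with the guide, then fix however the antigen prefers.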